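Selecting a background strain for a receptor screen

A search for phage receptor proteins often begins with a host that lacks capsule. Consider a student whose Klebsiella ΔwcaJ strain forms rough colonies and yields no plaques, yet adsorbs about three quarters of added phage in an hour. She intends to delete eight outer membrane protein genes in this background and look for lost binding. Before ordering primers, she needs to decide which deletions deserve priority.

Rough colonies and plaque resistance do not establish that all capsular material has gone. Even ΔwcaJ cells can retain large polysaccharide and adsorb most phage, while outwardly identical mutants adsorb very little. The student could thus make eight deletions in pursuit of binding that no protein causes. She should first test the background, giving most weight to the comparison of gel and adsorption across mutants.

1. Assemble the wild type and at least two different capsule mutants, ideally with a spontaneous rough, resistant isolate.
2. Extract about 10⁹ CFU of each with hot phenol and water. Remove protein and nucleic acid, precipitate with ethanol, remove lipopolysaccharide (LPS) by ultracentrifugation, and dialyse.
3. Run 12% SDS-PAGE and stain with alcian blue, watching for material above roughly 250 kDa. Compare size distributions, because rising LPS can mask falling capsule in total measurements. Silver-stain LPS separately.
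4. Follow adsorption at matched densities through 60 minutes, including a 10-minute sample. Stop productive hosts before progeny appear. Percent adsorbed is 100 × (1 − free titre / time-matched cell-free titre).
5. Record spots and individual plaques separately, since haze without plaques may reflect enzyme activity.
6. Complement the deletions and measure neighbouring gene expression, as one deletion can lower other transferases.

If binding grows only in mutants with large polymer, investigate that polymer before any protein. If a mutant retains LPS and the candidate proteins but scarcely binds, those structures alone are probably insufficient. If binding continues without detectable polymer, the double mutants are worth building.

The link between residue and binding rests on narrow, correlational evidence, and laboratories disagree. Not every wcaJ mutant need retain polymer, and alcian blue also stains substances other than capsule. Check any band in your own strain with capsule antiserum or a specific depolymerase.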